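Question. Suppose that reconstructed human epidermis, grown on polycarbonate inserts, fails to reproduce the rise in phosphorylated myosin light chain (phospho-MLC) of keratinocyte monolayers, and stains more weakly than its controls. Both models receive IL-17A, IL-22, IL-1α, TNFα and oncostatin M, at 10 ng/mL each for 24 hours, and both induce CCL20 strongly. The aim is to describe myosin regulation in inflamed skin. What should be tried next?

Model answer. Failed stimulation is the obvious worry, but CCL20 induction shows that the tissue responds.

More telling is that the expectation comes from cells with a different organisation. A measurement can belong to one structure in a simple model and another in tissue, and its response then need not have the same sign.

Monolayer cells pull on matrix adhesions, which inflammation enlarges. Suprabasal cells rely on junctions, which it weakens, and their border phospho-MLC seems to build with differentiation, which it impairs. These explanations are unproven, but adjusting the tissue protocol until it agrees with the monolayer would risk discarding the real response.

These cytokines raise phospho-MLC in monolayers and lower it in stratified epidermis within 24 hours. Moving to soft gels will not reconcile the two, because monolayers still show the rise from 0.5 to 50 kPa. Nor can junction disruption or nuclear YAP reveal a hidden increase, as both occur in either model.

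The next step is to characterise the decrease in independent tissue cultures. Stain for phospho-Ser19 MLC, normally strongest basally, and phospho-Thr18/Ser19 MLC, which outlines spinous and granular cells. Compare background-subtracted intensities with untreated tissue, overall and by layer, and look for broken outlines. Add E-cadherin, β-catenin and keratin 10 staining, including a 48-hour sample, when junctional protein loss is clear.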